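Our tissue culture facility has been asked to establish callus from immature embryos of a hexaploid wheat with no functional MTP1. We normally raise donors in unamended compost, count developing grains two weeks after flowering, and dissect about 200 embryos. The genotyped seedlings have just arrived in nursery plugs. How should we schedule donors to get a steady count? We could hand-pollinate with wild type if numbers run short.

Change the donors' growing medium first, because your routine is likely to yield no embryos. In this genotype, zinc that the nodes would ordinarily store reaches the flowers at toxic levels. Carpels fail along with pollen, so hand-pollination will not help, and it would change the embryos' genotype anyway. A soil half as rich in zinc will not restore selfing either.

Break up the plugs and wash the roots thoroughly, since an intact plug brings its zinc along. Grow the donors in a 50:50 mix of sand and perlite by volume. Replace your fertiliser with a solution that supplies all other nutrients normally but only 0.005 µM zinc sulfate, at pH 5.8, on three days each week. Include wild-type siblings for comparison.

Test pollen with iodine just before the anthers open. Black pollen is encouraging, whereas starchless pollen calls for an anther zinc measurement.

Experience with this treatment is slight and concerns seed set, so check both embryo counts and callus formation in your first batch before staggering further ones.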